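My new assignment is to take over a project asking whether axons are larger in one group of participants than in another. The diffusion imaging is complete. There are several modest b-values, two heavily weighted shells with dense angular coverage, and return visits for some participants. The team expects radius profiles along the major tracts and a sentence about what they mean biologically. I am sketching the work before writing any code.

That biological sentence is the hard part. Would a bigger estimate mean bigger axons? Thick astrocyte or oligodendrocyte processes could also raise it, and would do so just as faithfully at the return visit.

My best test is that these shells encode the radius twice, in the spherical mean (SM) and the spherical variance (SV). If I am seeing one axonal compartment, the answers have to match. It is tempting to trust SV outright, since cell bodies cancel there, but real branches aren't perfectly isotropic. I'd expect them to raise both, with SM generally leading.

First I'll drop regions with crossings or heavy fanning, where SV disappears. I also need extracellular signal to be negligible and the pulse length δ to be well above r²/D₀, taking D₀ as 2.5 µm²/ms.

Then I'll run a Rician-likelihood harmonic fit to order six on each shell. The norms at orders zero and two, over the unweighted signal, are my SM and SV. Noise props up weak SV, so I'll average within segments toward an SNR of at least 100 and simulate what bias remains. A standard-model fit to b ≤ 6 ms/µm² will supply axial diffusivity D∥.

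My two inputs are y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Each goes into r⁴ = ln(y_low/y_high)/(κ_high − κ_low), with κ = 7γ²G²δ/(48D₀) for gradient strength G and gyromagnetic ratio γ.

Before touching group labels, I'll test the paired differences segment by segment. For each person I'll compute Lin's concordance and accuracy (concordance over Pearson correlation). I want no consistent offset, and estimators agreeing nearly as well as visits do. If they don't, I'll try believable ranges of D∥, which matters most, and D₀, and see whether dispersion predicts the mismatch.

A stubborn gap means the team gets two effective MR radii and no claim of larger axons. I could only suggest glia, given their poorly known relaxation and exchange. A match would be encouraging without establishing that only axons contribute.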